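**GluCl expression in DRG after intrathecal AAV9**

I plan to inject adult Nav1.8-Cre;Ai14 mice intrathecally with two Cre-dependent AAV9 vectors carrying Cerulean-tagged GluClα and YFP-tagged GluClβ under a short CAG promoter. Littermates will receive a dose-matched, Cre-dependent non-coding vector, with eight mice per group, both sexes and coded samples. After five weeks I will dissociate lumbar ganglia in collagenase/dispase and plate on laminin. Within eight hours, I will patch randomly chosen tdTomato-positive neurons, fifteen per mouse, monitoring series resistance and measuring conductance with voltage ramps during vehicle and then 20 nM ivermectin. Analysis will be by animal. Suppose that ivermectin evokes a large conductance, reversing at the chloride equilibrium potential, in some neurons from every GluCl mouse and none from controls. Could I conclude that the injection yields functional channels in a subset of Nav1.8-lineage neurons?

The claim we need to support is that some neurons in the labelled lineage acquire working channels. Delivery is one possible obstacle, since robust ivermectin responses from this system depend on both subunits reaching the same cell. Splitting them between two vectors will reduce the responding fraction, and intrathecal spread will vary. Those problems could produce negative cells, but they would not explain positive ones in every treated mouse.

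Could ivermectin be opening something native? It can act on mammalian GABA-A and glycine receptors, which also conduct chloride, so the reversal potential alone would not identify GluCl. However, 20 nM is low for those effects, and control neurons receive the same drug after the same viral dose and dissociation. Their lack of response argues strongly against that explanation. Ivermectin's potentiation of P2X4 would involve a cation conductance and fits poorly too.

What about a deteriorating recording, given that drug always follows vehicle? A failing seal generally produces a leak reversing near zero, and it should occur in both groups. A large conductance at the chloride equilibrium potential, confined to GluCl animals with series resistance monitored, is hard to explain that way. The fixed order is also sensible because ivermectin washes out very slowly.

We should also consider cell identity and preparation. The tdTomato marks past Cre activity, which matches the word lineage, and random selection avoids favouring cells with bright channel tags. Enzymatic digestion could damage surface proteins, but that would mainly reduce responses. Recording within eight hours, after five weeks of expression, leaves little reason to attribute the channels to culture. We are making no claim about exclusive targeting or silencing in the animal, where the native chloride gradient would matter.

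Yes, that result would support the conclusion as worded, and I would go ahead as planned. I am quite confident, because the surviving risks mostly lead us to underestimate the responding fraction, while the controls leave little room for a false positive.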